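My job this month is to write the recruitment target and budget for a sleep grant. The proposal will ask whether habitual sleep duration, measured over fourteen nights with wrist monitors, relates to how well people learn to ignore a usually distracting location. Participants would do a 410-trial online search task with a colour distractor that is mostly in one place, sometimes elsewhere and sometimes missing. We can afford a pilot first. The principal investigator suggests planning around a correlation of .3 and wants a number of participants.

A standard calculation for .3 gives about 85 people at 80% power and a two-sided .05 threshold. But that treats both measures as free of error. Individual suppression scores from this kind of task are unreliable, however solid the group effect, and I should expect split-half reliability to drop by roughly two thirds without outliers. The budget depends mostly on that reliability.

From the pilot I need three scores. S is rare-location minus frequent-location response time, capture C is rare-location minus distractor-absent response time, and Y is mean sleep duration. The distractor-absent trials therefore stay.

I will estimate each reliability from 5,000 random splits, dividing trials within conditions and dividing nights for sleep, and correct the correlations with 2r/(1+r). I will flag outliers using the minimum covariance determinant on odd and even scores. Extreme people may be genuine, so the proposal gets estimates with and without them.

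The ceiling on the expected correlation is √(reliability of S × reliability of Y), and I multiply our assumed .3 by it. Supposing the reliabilities were .2 and .8, the ceiling would be .4 and the expected correlation .12. Using N ≈ (2.8/atanh(r))² + 3, we would need around 540 people.

The analysis section must also allow for short sleepers simply being more distractible. Provided reliability is adequate, I will calculate S from half the rare-location trials and C from the rest, so that they share no trial noise. We will report the raw correlation and (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)] from those scores, even if rSC looks tiny, because halving adds noise that can conceal overlap. I won't promise that this isolates learning, as a noisy C adjusts only partly.

If the sample needed is affordable under both reliability estimates, I will budget for the larger number. If it isn't, I will request task development first, trying a longer session and measuring whether it actually helps.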